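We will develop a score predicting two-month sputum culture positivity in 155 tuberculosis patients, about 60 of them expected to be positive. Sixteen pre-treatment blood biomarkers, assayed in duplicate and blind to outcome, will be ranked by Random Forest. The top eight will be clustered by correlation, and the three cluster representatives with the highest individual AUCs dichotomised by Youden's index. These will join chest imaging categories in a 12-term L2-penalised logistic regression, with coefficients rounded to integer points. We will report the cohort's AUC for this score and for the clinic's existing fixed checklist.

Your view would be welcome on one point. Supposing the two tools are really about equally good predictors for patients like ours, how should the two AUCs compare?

I'm starting from what an ordinary AUC comparison was built for: fixed tests, applied to patients whose outcomes played no part in designing them. The checklist has that property, assuming it was developed on other patients. The new score doesn't, because these same 155 outcomes rank the biomarkers, choose the representatives, set the cutoffs and fit the weights.

Could the resulting optimism be negligible? With about 60 positives and 12 terms, I have five events per term before counting any of the searching. The L2 penalty restrains the coefficients but cannot undo selection or cutoff tuning, and neither blinded assays nor rounding removes that advantage. My rough estimate is 0.05 to 0.10 of AUC inflation, enough to resemble a useful clinical improvement.

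So I'd expect the new score's AUC to come out higher even if the tools are equally good, perhaps 0.80 against 0.72 as an illustration. A DeLong test would not correct this bias. For a fair comparison, I'd repeat the entire pipeline, from Random Forest ranking to rounding, within each bootstrap sample or cross-validation training fold, then compare the corrected or held-out AUC with the checklist's on the same patients. The gap should largely disappear there, as it should in an independent cohort.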